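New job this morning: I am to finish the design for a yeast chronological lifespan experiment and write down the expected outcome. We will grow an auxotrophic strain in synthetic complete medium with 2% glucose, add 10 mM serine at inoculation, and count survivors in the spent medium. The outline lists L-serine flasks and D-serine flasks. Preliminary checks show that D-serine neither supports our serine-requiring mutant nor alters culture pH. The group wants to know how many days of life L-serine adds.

I need untreated flasks before I can answer that. The preliminary checks tempt me to count D as nothing, but they address only nutrition and pH. At 10 mM, D-serine can pass both checks and still lengthen survival by some unknown route. My written prediction is L first, D second, untreated last.

The days added will be mean lifespan with L minus mean lifespan untreated. Subtracting D instead gives only the stereospecific advantage, probably a smaller number. I will report both, plus D minus untreated, all with confidence intervals.

I will also run both isomers at 5, 20 and 30 mM. D should be inactive at the lowest dose and level off from 10 mM, while L keeps improving. Any later mutant work should start where only L acts and then move upward, since pathway dependence can fade with dose.

I won't predict actual days. The pattern comes from a single strain and medium, so our titration must confirm it. An osmolarity-matched flask set will help assess whether added solute contributes.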